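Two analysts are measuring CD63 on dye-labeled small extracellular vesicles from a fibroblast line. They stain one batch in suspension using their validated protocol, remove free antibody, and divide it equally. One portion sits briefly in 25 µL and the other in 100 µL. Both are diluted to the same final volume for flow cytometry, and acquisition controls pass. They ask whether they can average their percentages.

**1. When does a small volume distort CD63 results?**

It can do so during antibody incubation, when crowding the same vesicles into less liquid may cut the positive percentage severalfold, even with apparently ample antibody.

**2. Could that separate these two portions?**

No. They shared one validated staining reaction, and their volumes differed only after free antibody was removed.

**3. What should the analysts do?**

They should apply the same isotype-based gate, divide CD63-positive events by all dye-positive events, and average the resulting percentages as repeat readings of one stain. No restaining is needed.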